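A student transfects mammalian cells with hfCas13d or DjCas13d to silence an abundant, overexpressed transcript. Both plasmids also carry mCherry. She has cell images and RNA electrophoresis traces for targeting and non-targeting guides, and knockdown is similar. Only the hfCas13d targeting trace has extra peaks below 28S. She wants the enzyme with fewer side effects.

A Cas13d ortholog can disrupt hundreds of genes while leaving ribosomal RNA whole.

**Should the extra peaks disqualify hfCas13d?** No. They may reflect substrate preference, and can appear with the cleaner enzyme.

**What should she compare instead?** For each enzyme, she should divide background-subtracted mCherry with the targeting guide by that with its non-targeting guide. At similar knockdown, the ratio nearest one wins.

**Why trust that ratio?** Loss of an untargeted message tracks transcriptome disruption better. The evidence is limited to a few overexpressed targets, so RNA-seq should confirm critical choices.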